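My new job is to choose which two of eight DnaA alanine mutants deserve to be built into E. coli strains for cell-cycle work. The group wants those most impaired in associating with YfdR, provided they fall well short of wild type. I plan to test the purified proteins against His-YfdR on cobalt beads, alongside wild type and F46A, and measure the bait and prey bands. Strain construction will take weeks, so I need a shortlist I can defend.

The shortlist depends on how I score the lanes. My reflex would be DnaA over YfdR, but that denominator responds to the interaction. Wild-type DnaA brings back extra His-YfdR from the same input, whereas weakly binding F46A brings back no extra. Any mutant that behaves like F46A would look closer to wild type after division, and I might pass over a good candidate.

So I'll control the bait at the pipetting stage, with 10 pmol of His-YfdR and 20 pmol of DnaA per reaction. Each variant also needs a tube without bait, because DnaA sticks a little to the beads. I'll run standards for both proteins and calculate:

Score = (mutant recovered with bait − mutant recovered without) / (wild type recovered with bait − wild type recovered without).

Recovered YfdR gets its own column, next to a value for YfdR alone. Whether this score tracks true affinity better than the ratio is unsettled, so I'll call it relative recovery. Of the mutants consistently well below wild type, the lowest two go forward.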